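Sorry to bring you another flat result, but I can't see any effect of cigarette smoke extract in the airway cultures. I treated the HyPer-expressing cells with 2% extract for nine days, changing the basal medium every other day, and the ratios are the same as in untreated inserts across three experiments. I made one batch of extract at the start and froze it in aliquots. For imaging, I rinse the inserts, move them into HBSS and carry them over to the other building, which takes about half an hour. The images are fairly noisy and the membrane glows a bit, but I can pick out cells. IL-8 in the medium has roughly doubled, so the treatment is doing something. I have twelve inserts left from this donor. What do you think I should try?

My best bet is that the signal is gone before you reach the microscope. HyPer is reduced again within minutes of removing an oxidant, so half an hour in clean HBSS could erase the difference, while IL-8 accumulates over days. Carry the inserts over warm in their treatment medium, and do the dosing on the stage.

First, use two untreated inserts to check that you can detect a response, since membrane glow can flatten ratios. Record a five-minute baseline, add 200 to 500 µM peroxide, then wash and add 5 mM DTT. Subtract background from each channel, ideally using nonexpressing cells on the same membrane. If the ratio barely moves, fix the imaging before using more inserts. Confocal sectioning above the membrane, a water-dipping objective and averaging over whole cells should help.

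The extract is the next suspect, because storage loses volatile and short-lived oxidants while leaving components that induce IL-8. Give two inserts 2% frozen extract and two 2% extract made within the past half hour, recording for 30 to 60 minutes and finishing with peroxide. If only fresh extract works, make it for every feed and standardize it by absorbance at 320 nm. If neither does, step up to 5% and 10% on the same inserts before the peroxide. Match the pH, since HyPer versions before HyPer7 are pH sensitive, and check the extract's own fluorescence.

The cells may also have adapted over nine days by raising their antioxidant defenses. Use the last six inserts for three treated and three controls, imaging each on day nine before and during a fresh challenge. A smaller or shorter response in treated cells would support adaptation. Harvest them afterward for NQO1, GCLC and HMOX1 qPCR, which will be informative even if the ratios stay flat.

If imaging remains too noisy, block thiols with N-ethylmaleimide in your own lab minutes after dosing, and measure peroxiredoxin dimers on a nonreducing blot.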